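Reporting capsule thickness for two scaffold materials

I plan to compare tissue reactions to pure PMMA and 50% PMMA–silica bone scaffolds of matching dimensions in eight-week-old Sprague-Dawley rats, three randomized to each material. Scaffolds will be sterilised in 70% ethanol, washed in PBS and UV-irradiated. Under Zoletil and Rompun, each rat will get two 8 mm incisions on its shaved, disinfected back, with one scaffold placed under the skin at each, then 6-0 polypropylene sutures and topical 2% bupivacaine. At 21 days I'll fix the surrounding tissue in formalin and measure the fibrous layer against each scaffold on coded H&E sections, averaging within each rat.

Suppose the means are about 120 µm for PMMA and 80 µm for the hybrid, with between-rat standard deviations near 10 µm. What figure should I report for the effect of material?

At 21 days a surgical pocket is still remodelling, so some of the fibrous layer may be wound healing, and there is no sham site to show how much. That could distort the comparison only if the surgery differed between materials. Here the rats are randomized and receive the same incisions, sutures, drugs and scaffold dimensions, so healing contributes to both means and drops out of their difference. You do not need a sham for this estimate.

Report that the capsule was about 40 µm thinner around the hybrid than around pure PMMA, or about one third thinner. The rat is the experimental unit, giving three per group. With standard deviations of 10 µm, the standard error of the difference is 10 × √(2/3), or about 8.2 µm. With four degrees of freedom, t is 2.78, so the margin is about 23 µm.

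The figure to give is a reduction of 40 µm at 21 days (95% confidence interval roughly 17 to 63 µm), alongside the two group means.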